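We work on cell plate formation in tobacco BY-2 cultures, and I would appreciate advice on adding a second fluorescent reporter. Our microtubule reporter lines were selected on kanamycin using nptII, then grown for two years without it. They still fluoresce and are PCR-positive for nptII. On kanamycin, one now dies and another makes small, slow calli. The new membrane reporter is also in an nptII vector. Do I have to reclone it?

You may not have to. In Phytophthora sojae, fresh nptII can work in a recipient whose old copy is completely silent. That evidence is slender and may not carry over to tobacco, so run a pilot.

Set aside the slow-growing line, because residual resistance would let untransformed calli through. Retained DNA alone does not disqualify the other.

1. Confirm that it makes no growth at your usual kanamycin dose, beside wild-type and resistant cultures.
2. Require undetectable nptII transcript by RT-PCR, using actin and resistant cells as controls.
3. Take it through a mock transformation without the vector. Require healthy recovery without kanamycin and no calli on it for the full selection period.
4. Transform at that same selective dose, with another mock alongside and wild type as a positive control for transformation.
5. If the mock stays empty, establish clonal lines, genotype them and verify expression of both reporters.

Reclone with another marker if background persists or only wild type yields transformants.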